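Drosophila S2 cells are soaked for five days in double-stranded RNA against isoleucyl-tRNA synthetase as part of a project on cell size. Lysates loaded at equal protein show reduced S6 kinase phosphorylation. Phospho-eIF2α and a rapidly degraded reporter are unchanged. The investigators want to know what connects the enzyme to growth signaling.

Consider how a band arises. A protein made at rate s and degraded with constant k obeys dP/dt = s − kP, so it settles at P = s/k. If both terms fall threefold over several days, P is unchanged. Equal loading then divides P by total protein, hiding shared losses. Phospho-eIF2α cannot supply the missing rate, since it reports just one inhibitory route. Whether these cells conceal a deficit must therefore be measured.

Label incorporated during a short pulse does track synthesis. On day five, give [³⁵S]methionine/cysteine for two hours in complete medium. Acid-precipitable counts per cell are approximately C = as + B, where a is a labeling constant and B comes from cells given 100 µM cycloheximide 30 minutes beforehand. Subtracting B and dividing cancels a:

Relative synthesis = (C_knockdown − B)/(C_control − B).

If a general deficit causes the phenotype, imposing it another way should reproduce it. Bracket any deficit with cycloheximide for five days, renewing drug and medium daily, and confirm with lactimidomycin. Matching phospho/total S6 kinase means reduced translation could suffice, while a mismatch makes that unlikely.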